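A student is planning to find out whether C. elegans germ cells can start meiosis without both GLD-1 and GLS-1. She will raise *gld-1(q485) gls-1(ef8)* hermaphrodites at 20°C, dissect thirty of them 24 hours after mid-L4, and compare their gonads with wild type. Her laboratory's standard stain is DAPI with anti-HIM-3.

Score this strain by phosphorylated SUN-1, REC-8 and nuclear shape. Its germ cells enter meiosis without detectable HIM-3, for unknown reasons, so the standard stain would falsely suggest a block.

Apply phospho-specific anti-SUN-1 at 1:1000 and monoclonal anti-REC-8 at 1:20, followed by secondary antibodies at 1:500 and DAPI. Working away from the distal tip, locate the place where nucleoplasmic REC-8 diminishes, even partially, and nuclei turn crescent-shaped. Pass over scattered phospho-SUN-1-positive nuclei. Where a whole zone of them accompanies the change, record entry, however blank the HIM-3 channel looks.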